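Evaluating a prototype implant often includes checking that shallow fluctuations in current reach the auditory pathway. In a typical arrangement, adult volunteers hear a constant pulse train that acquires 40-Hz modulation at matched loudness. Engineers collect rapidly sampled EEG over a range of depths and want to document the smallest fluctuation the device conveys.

Measure the 40-Hz steady-state response during modulation. The cortical response to modulation onset usually vanishes below full depth despite preserved encoding, so fitting its growth would undersell the device. Interpolate across pulse artifacts before filtering, then measure unwrapped phase lag at 34, 37, 40 and 43 Hz. The slope in degrees per hertz, divided by 360, should be 0.030–0.050 seconds, whereas artifact gives nearly zero. Check every volunteer, since removal is unproven on new hardware. In clean recordings, the shallowest depth passing Hotelling's T² test bounds the encoding threshold from above.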